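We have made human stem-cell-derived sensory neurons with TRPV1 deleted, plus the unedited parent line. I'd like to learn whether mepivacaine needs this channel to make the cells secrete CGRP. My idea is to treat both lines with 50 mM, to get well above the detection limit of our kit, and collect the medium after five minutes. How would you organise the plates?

Give the first plate to a concentration series, such as 2, 5, 10, 25 and 50 mM, with both lines at each dose. Subtract baseline secretion and plot the curves together. More drug can mean less information: mouse nerves lacking TRPV1 are obvious at 10 mM lidocaine, yet at 30 mM they secrete by a channel-independent route while normal nerves secrete less, perhaps through desensitisation. Your cells and drug need their own calibration, as 50 mM might similarly disguise the deletion. Fill the remaining plates at the dose giving the cleanest separation between lines.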